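Anyone used to gene delivery would assume that a small dose of vector gives a small effect. But when mutant KRAS is delivered to newborn mice to model brain vessel malformations, a conventionally low dose produces dozens of lesions. Ordinary doses aim to reach many cells, while sparse lesions need only rare events. Newborn vessels may also be unusually susceptible.

What travels beyond mice is that a working number contains assumptions about the cases it was made for. Now consider a molecular timer.

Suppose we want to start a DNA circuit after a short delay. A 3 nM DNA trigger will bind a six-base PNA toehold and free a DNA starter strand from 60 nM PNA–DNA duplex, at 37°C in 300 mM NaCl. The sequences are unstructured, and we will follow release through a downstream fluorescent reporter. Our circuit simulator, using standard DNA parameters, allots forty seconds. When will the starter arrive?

The simulator's rate is our conventional dose, and PNA is our unfamiliar recipient. The model silently gives PNA the quickness of DNA, so the starter will arrive late, and we might dismantle a perfectly good downstream circuit looking for the fault.

The mice cannot tell you how late. That takes knowledge of PNA, which so far rests on a narrow range of sequences. All-DNA rates flatten near six toehold bases at about 10⁶ M⁻¹s⁻¹. With PNA they keep rising through ten, and even then barely approach a tenth of that. So, for a short delay, use ten bases and expect 90% release in about six minutes at best, allowing twenty or so. Record an hour-long trace, fit the rate, and put that value into the simulator.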